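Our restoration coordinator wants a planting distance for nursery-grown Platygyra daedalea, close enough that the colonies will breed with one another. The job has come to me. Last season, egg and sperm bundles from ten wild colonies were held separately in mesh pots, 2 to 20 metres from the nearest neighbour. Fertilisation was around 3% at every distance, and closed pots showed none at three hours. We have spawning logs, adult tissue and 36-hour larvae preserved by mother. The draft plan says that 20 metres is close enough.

A planting distance has to rest on sperm travelling between colonies, and I do not yet know that any did. Platygyra can self, and every pot held the mother's sperm. That alone could give 3% at any distance. Subtracting the closed pots does not help, because the barrier to selfing may weaken hours after release, and colonies may differ in its strength. Only the larvae can tell me whose sperm got in.

I will begin with the logs, listing which colonies spawned together. Then I will genotype larvae from every pot, their mothers and nearby gravid adults at several hundred filtered SNPs.

The crucial setting is to allow selfing, with each mother entered as a possible father. I will also allow for genotyping error and unsampled fathers, compare CERVUS with COLONY, and test both on known crosses. Selfed larvae should have only maternal alleles and keep about half the mother's heterozygous loci. Clones keep nearly all, and outcrossed larvae carry alleles she lacks. Sperm-triggered meiotic parthenogenesis could mimic selfing, but it brings in no neighbour's genes either.

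For each pot, outcrossed fertilisation equals total fertilisation times the outcrossed fraction of its genotyped larvae. That is what I will plot against distance to the nearest simultaneous spawner. If none of n larvae is outcrossed, the fraction's 95% upper limit is about 3/n, which is optimistic when pooled over few mothers.

Until then, I will tell the coordinator that 3% is a ceiling, that it could all be selfing, and that it cannot justify 20 metres.

Evidence for the delay is thin, so next season I will score paired open and closed pots at three and six hours, alongside washed, sperm-free eggs. Two-cell embryos in a closed pot at six hours would point to late selfing.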